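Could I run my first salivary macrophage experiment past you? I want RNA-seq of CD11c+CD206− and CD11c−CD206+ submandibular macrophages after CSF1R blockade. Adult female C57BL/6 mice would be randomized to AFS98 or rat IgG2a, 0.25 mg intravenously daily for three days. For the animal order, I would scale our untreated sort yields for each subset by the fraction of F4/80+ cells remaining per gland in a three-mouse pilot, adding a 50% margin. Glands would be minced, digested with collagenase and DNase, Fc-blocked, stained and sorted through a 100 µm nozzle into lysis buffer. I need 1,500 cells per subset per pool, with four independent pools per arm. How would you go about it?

The animal order depends on whichever subset is scarcest after treatment, while your pilot measures all F4/80+ cells together. Scaling from that total assumes both subsets shrink equally, but they may differ in CSF1R dependence, antibody exposure and replacement by monocytes. Results on unequal depletion in this gland differ between labs, with CD206+ cells relatively spared in some experiments and markedly depleted in others. As a rough illustration, if total cells fell to 30% while the CD206+ subset fell to 5%, you would overestimate its yield sixfold. A 50% margin would not cover that, and a minor subset could vanish while barely moving the total.

It also matters what else stains for F4/80. Eosinophils and some dendritic cells do, and both should largely survive CSF1R blockade. They could prop up the pilot count even if few macrophages remained. Dendritic cells could also occupy more of your CD11c+CD206− gate after treatment, so a change in cell identity would look like a transcriptional response.

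The handling concerns me less. AFS98 could interfere with CD115 staining, but your gates do not rely on it. Collagenase digestion can induce stress genes, although both arms share that exposure. A 100 µm nozzle and direct lysis suit these cells, and 1,500 cells is workable with a low-input library method.

I am fairly confident that the scaling is unsafe, though I cannot predict which subset will suffer more, so I would make two changes before ordering. First, unless your panel already does so, define macrophages as CD64+ and Siglec-F-negative before splitting them by CD11c and CD206. Second, take the three treated pilot mice through the actual sort and count each subset recovered per mouse. Size the pools from the scarcer subset, then add your 50% margin. If that gives an impractical number of mice, report that subset's depletion and restrict the sequencing comparison to the other.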